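Dear student,

Can a brain full of protein aggregates test negative for them? It can when α-synuclein seeds from mouse brain are assayed in dividing reporter cells. Possibly the seeds work, but their aggregates grow too slowly to keep up with cell division. Any assay that demands a second accomplishment can overlook the first, which brings me to your plan.

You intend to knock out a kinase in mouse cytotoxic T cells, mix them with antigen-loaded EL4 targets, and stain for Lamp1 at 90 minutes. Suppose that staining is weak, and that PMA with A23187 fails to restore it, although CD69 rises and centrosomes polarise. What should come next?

Your granule machinery, like those seeds, could be competent and still score negative. Its second hurdle is holding the target. The drugs bypass TCR signalling, but can leave most secretion dependent on integrins. Cells lacking talin, which couples integrins to actin, can give your whole pattern, so you might spend months on healthy fusion proteins.

For the seeds one tries other reporters, but you can measure the hurdle itself. Because labs disagree about its importance, first see whether 10 µg/mL LFA-1-blocking antibody lowers your controls' response to drugs plus targets. Then mix differently labelled T cells and targets 1:1, spin at 100 × g, incubate, and resuspend in 2% paraformaldehyde. Divide double-positive events by all T cell events. Test ICAM-1 adhesion and integrin pulling too, and pursue fusion once these prove intact.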